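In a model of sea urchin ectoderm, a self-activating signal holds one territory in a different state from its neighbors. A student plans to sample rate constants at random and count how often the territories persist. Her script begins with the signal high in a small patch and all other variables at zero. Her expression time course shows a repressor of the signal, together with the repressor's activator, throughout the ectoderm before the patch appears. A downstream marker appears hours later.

**1. Which observation conflicts with the script?**

The repressor is present before the signal. Starting it at zero opens an artificial window in which the signal can activate itself in neighboring cells. Those cells may stay switched on, so parameters capable of holding the territories are scored as failures.

**2. How should she build the starting state?**

For each parameter set separately, she should isolate the repressor and its activator, including transcripts and proteins, with the signal off. She sets their derivatives to zero and solves with a root finder, trying several guesses to check uniqueness. She assigns the solution to all cells that express them at the starting stage, then seeds the patch. The late marker stays at zero because it is truly absent.

**3. How can she tell how much this matters?**

She should run both starts on the same sets and report both fractions. A severalfold gap is possible, but its size cannot be borrowed from another model. Steady state is an approximation, and starting nearer the target makes success easier.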